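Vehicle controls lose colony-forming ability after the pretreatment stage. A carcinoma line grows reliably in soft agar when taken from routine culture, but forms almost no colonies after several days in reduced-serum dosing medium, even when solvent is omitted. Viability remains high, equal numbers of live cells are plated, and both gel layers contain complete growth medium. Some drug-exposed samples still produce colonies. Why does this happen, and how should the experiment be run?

Most likely, the days in low serum suppress colony formation, and complete medium in the gel does not undo this. The mechanism is uncertain, but the cells may be quiescent or primed for anoikis while still scoring as viable. Some drugs may preserve or restore the line's existing ability, so their colonies do not yet demonstrate a gain.

Dose in complete serum if possible, keeping cells below 70 to 80% confluence and rechecking the dose, since serum binds some drugs. If low serum is essential, try shortening exposure to 24 hours or giving every group 48 hours of recovery in complete medium, though neither is sure to work and transient drug effects may fade.

Pilot these options without drug, alongside routine cultures, and plate on plastic too. Failure in both formats suggests general loss of clonogenicity.

If you keep low serum, run vehicle and drug at both serum levels, or at least add full-serum untreated cells. Report treated minus vehicle colony efficiency within each level, since ratios are unstable near zero. Exceeding only the low-serum control shows a gain under that condition, while increases at both levels support a broader one.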